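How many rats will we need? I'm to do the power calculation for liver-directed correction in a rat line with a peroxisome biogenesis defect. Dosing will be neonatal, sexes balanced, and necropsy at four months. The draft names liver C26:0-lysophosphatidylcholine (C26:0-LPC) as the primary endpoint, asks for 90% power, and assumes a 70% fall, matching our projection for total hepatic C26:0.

Before calculating, I notice that the effect size belongs to one quantity and the endpoint to another. Borrowing like that works only if both are governed by the same inputs and losses, which a shared chemical component doesn't guarantee. Total C26:0 sums many lipids and could fall by 70% without the small LPC fraction changing. If the true effect on my endpoint is zero, no number of rats will give that power, and we'd report a convincing but misleading negative.

There is good reason to suspect this. Liver-corrected Pex1 mice keep their high C26:0-LPC for months, in liver and plasma, as total hepatic C26:0 and histology recover. With the mechanism unknown, I can't say whether rats will follow.

I'll ask to make total hepatic C26:0 primary and size the groups on its own variance and projected change. C26:0-LPC becomes exploratory, with no reduction assumed. Measuring both in each liver, alongside editing and C27 bile acid intermediates, should show whether the pools separate in rats too.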